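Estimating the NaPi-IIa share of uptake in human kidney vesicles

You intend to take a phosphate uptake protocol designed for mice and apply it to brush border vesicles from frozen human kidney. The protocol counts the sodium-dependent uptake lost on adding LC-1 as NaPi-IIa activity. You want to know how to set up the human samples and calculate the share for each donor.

These data arise from two subtractions. Sodium minus potassium isolates sodium-dependent uptake, and vehicle minus inhibitor isolates whatever the compound blocks. For LC-1, that includes all three SLC34 transporters. Normally fed C57BL/6 mice conceal this because their kidney vesicles have almost no NaPi-IIb/c activity.

In vesicles from frozen kidneys of infants and hypertensive adults in late middle age, LC-1 block exceeds that of NaPi-IIa-selective BAY-767 by around 20–40 percentage points. LC-1 alone thus likely inflates the NaPi-IIa share. Do not assume that other human material is exempt.

The main correction is to run both compounds on every preparation. It is the recommended procedure, although its human estimates lack independent confirmation.

1. Set up vehicle, 100 µM LC-1 and 100 µM BAY-767 aliquots, each containing 1% DMSO.
2. Allow 10 seconds of uptake at 25°C and pH 7.4. For each aliquot, define S as uptake in 125 mM NaCl minus uptake in 125 mM KCl.
3. Compute percent block as 100 × (1 − S with inhibitor / S with vehicle).
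4. Record LC-1 block as an estimate of all SLC34 activity. Record BAY-767 block as a NaPi-IIa lower bound, conditional on selectivity at 100 µM.

If neither compound blocks, troubleshoot the compounds and the assay.

If they agree, still give both values, because agreement does not demonstrate full or selective inhibition.

If LC-1 blocks more, list the difference as "additional LC-1-sensitive uptake". This result does not identify a cause. NaPi-IIb/c is the probable source, but solubility caps the doses, and whether BAY-767 leaves some NaPi-IIa working has not been tested.

If the difference must be assigned, first apply the same assay to vesicles from cells expressing human NaPi-IIa and no other SLC34 member, subtracting non-expressing cell background. Label it presumed NaPi-IIb/c when both blocks are equal and nearly complete. Otherwise, assign it to no transporter.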